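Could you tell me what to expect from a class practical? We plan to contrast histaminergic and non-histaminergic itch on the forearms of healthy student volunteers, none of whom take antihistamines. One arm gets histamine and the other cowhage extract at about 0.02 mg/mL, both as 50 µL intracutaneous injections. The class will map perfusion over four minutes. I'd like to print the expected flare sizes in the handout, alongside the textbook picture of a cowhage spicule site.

People usually fret that hay fever tablets will flatten the histamine response, but your volunteers aren't taking any.

Look instead at how the stimulus in your picture was given, and how yours will be. A textbook description belongs to a substance and its method of application together. Apply it differently and it can meet a different population of cells, with effects that its pharmacological label never warned of.

Your picture shows what fine hairs do at the surface of the skin. Your syringe probably carries the same material down to mechano-insensitive C-fibres that the hairs miss, and those fibres spread flare whether or not histamine is what excites them. Expect a wide flare on both arms. With cowhage it should be of the order of 14 cm², against about 1 cm² for spicules, and more painful too. The students would conclude either that cowhage works through histamine or that they had swapped the syringes.

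Cowhage is nearly flare-free only on spicules, so use those if you want to match the picture. If both arms must be injected, replace the extract with 50 µL of β-alanine at 8.9 mg/mL or BAM8-22 at 0.04 mg/mL, made up in synthetic interstitial fluid at pH 7.4. Rehearse it with a vehicle control first. The handout can then predict itch with, in most people, no more than a small red patch.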